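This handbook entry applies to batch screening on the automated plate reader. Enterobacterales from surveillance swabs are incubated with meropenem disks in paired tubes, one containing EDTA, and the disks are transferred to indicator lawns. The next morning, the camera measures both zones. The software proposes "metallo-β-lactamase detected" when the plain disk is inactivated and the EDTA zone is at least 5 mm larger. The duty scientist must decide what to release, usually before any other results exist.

The camera measures accurately, but it cannot tell why a zone changed. At this heavy inoculum, a chromosomal serine enzyme such as Citrobacter sedlakii SED-1 can deplete meropenem, and EDTA may mimic enzyme inhibition by suppressing cells. Steps 2 and 3 matter most.

1. Replace the proposed comment with the zones and "carbapenemase and class unconfirmed, further results pending." Continue precautions, since the flag may be right.
2. Order carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR, because screening growth does not prove resistance. Release the metallo-β-lactamase (MBL) call if resistance and genotype agree. Otherwise continue, since IMP-27 producers can combine low carbapenem MICs, ceftazidime-avibactam susceptibility and negative PCR.
3. Rerun the inactivation test with imipenem and imipenem-relebactam disks. Relebactam does not inhibit MBLs, so a recovered zone supports a serine enzyme. Include serine and MBL controls in every follow-up assay.
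4. Suspend a 10 µL loopful in 400 µL water, with and without 50 mM EDTA, add a meropenem disk to each tube, and plate the disks after two hours of incubation. Water removes growth as a factor. Disable the 5 mm rule and compare with the controls, because this EDTA concentration probably inhibits the indicator.
5. Set EDTA and meropenem disks side by side on the isolate's own lawn. An MBL should usually produce synergy, so its absence counts against one.
6. Test twofold inoculum dilutions for inactivation, and determine MICs from 5 × 10^5 to 10^8 CFU/mL. Activity lost within a few dilutions suggests an inoculum effect, but does not exclude a true carbapenemase.
7. Sequence anything unresolved, because panels can miss GES, IMI and IMP variants. Inspect read depth for amplification of the chromosomal β-lactamase gene.

Never cancel a flag or end precautions without inhibitor tests or sequencing. Evidence on these false positives is scant, and the follow-up assays have no validated cutoffs to program into the reader.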